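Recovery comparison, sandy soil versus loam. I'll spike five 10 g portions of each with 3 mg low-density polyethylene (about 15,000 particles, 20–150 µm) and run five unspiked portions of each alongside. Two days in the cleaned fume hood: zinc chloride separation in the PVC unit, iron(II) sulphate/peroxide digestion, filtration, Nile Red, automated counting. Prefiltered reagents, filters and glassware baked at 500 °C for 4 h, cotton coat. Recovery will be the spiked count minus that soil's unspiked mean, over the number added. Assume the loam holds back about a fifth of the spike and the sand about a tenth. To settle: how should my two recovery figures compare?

The counter registers Nile Red-stained spots, so I need to ask what besides the spike could supply them. PVC shed by the unit could float in zinc chloride, airborne particles could settle over two days, and some organic matter could survive digestion, especially in the loam. With no spike at all, I'd still get a count.

That count is exactly what the unspiked portions measure, though, since they share the soil, apparatus and time in the hood. I expect about 13,500 spiked particles from the sand and 12,000 from the loam. To erase that gap, contamination would have to add about 1,500 particles per portion to the spiked loam alone. With these precautions, my rough expectation is tens to hundreds per filter, mostly removed by subtraction. Even 150 uncorrected particles would shift recovery by only one percentage point.

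Could spots be hidden instead? I estimate that this many particles would cover roughly 5% of the working area of a 47 mm filter, so some will touch. If the software doesn't split them, counts could fall by several percent, perhaps a tenth. Both soils carry similar loads, however, so that would lower both figures and narrow the gap only slightly.

I'd expect about 90% recovery from the sand and 80% from the loam, with both somewhat lower if there are shared handling or counting losses. The sand should lead by roughly ten percentage points, reflecting the real difference in retention.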